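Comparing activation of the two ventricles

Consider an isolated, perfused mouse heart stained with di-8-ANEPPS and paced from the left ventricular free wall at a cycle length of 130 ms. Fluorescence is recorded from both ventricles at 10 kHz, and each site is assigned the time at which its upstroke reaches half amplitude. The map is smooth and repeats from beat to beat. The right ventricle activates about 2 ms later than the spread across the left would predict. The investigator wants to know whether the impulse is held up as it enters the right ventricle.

A delay of this size may be entirely artifact, so examine the upstrokes before interpreting it. Half-amplitude timing assumes that each signal reports one wavefront. During left ventricular pacing, signals over the thin right ventricular wall often rise quickly and then climb slowly, probably because the underlying septum contributes light and activates later. The second phase increases the total amplitude and makes the halfway crossing about 2 ms late. Because this happens on every beat, reproducibility offers no protection.

1. Confirm that the recording can resolve two phases. A fast dye at 10 kHz is suitable, whereas 250 Hz sampling or a slow indicator will conceal them.
2. Classify minimally filtered upstrokes as a uniform rise, a slow foot followed by a fast rise, or a fast rise followed by a slow phase. Map the classes, and suspect artifact where the last coincides with late activation.
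3. Retime every site at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and check that the peak lies on the initial fast phase. This roughly halves the error.
4. Map half-amplitude time minus derivative time, then recalculate regional delays and velocities. A delay that shrinks depends on the criterion, and a remainder near 1 ms can still be artifact.
5. To establish a real delay, record unipolar electrograms and time their steepest downstroke. The optical error is the mean time of the surrounding optical sites minus the electrode time. Summarize it by region and shape, since whole-heart averages dilute it. Uniform upstrokes should give errors near zero.

Without electrodes, report both timings, and do not attribute a 1–2 ms lag at two-phase sites to conduction. These error sizes rest on limited evidence and may vary with optics, wall thickness and activation sequence, so never subtract them as a correction.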